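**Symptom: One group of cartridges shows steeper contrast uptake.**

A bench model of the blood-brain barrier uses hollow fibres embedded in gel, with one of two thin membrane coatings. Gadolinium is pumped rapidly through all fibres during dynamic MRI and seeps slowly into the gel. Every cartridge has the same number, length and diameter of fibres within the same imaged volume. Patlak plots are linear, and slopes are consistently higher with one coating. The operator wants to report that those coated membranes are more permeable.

**Diagnosis:** The ordinary reading is correct. The slope represents permeability multiplied by exchange surface per volume, and misleads when that surface may differ between samples. These cartridges share their fibre number, length and diameter, so their surface is equal by construction. A steeper slope indicates a more permeable membrane.

**When to suspect more:** In brain lesions, vessel geometry is usually unknown. There, report plasma volume (vp) and compare regions before and after including it as a covariate. Published directions for lesion and rim vp are inconsistent, so inspect your own values. Fewer, wider vessels also carry more plasma per unit wall, meaning that adjustment can erase a true permeability difference. Identical fibres present no such difficulty.

**Action:** Take one slope from each cartridge's average concentration curve. Compare the coatings with Welch's t-test, treating independently prepared cartridges as the replicates, and state the difference with its confidence interval. No vp adjustment is needed. The ratio of mean slopes estimates the relative permeability of the coated membranes to this agent.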